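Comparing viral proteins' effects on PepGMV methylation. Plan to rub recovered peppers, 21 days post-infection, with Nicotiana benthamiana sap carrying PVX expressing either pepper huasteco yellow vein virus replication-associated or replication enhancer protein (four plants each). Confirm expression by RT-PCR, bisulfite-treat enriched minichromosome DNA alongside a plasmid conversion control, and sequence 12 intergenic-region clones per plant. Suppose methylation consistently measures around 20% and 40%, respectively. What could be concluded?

Let's put the two arms side by side. Both have recovered peppers, rubbing, sap and PVX, and they differ in the insert. PVX replicates and encodes a silencing suppressor, so it could shift methylation itself. However, a shared shift cannot explain a twenty-point gap. We would need substantially different vector loads between constructs, which nothing here indicates, although quantifying PVX in the existing RNA would check it.

Could incomplete bisulfite conversion create the gap? We would need roughly a quarter of the otherwise convertible cytosines to escape in one arm only. With good plasmid conversion and consistent results across plants, that is unlikely.

So we can conclude that, in this PVX system, the PepGMV intergenic region in the enriched minichromosomes is about half as methylated with the replication-associated protein as with the replication enhancer protein. That answers the comparison we set out to make. It fits the former counteracting methylation, either by impairing its maintenance or by increasing newly replicated, unmethylated DNA, and we cannot separate those mechanisms here. To say how far either protein moves methylation from baseline, or that the enhancer protein has no effect, we would add an empty-PVX group.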